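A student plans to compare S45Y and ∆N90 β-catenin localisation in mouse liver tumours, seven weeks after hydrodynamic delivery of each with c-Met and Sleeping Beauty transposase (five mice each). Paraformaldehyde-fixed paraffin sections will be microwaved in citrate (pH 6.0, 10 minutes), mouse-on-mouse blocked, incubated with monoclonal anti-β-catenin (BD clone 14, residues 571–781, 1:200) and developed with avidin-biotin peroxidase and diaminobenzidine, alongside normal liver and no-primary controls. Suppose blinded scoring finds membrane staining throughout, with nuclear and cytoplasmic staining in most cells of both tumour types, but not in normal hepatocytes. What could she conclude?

My first question is whether the antibody sees the two mutants equally. Both alterations lie within the first 90 residues, whereas clone 14 binds within 571–781, which is identical in the two proteins. Binding partners could mask that region in one compartment, but masking would mislead here only if it hid a pool almost entirely. After heat retrieval, membrane, cytoplasm and nucleus all stain in both tumour types, so that isn't happening.

Could the cytoplasmic colour be background? Liver is rich in biotin and contains mouse immunoglobulin, but either would also appear without primary antibody. Provided those controls include tumour and are clean, I would trust the signal, particularly as normal hepatocytes show the expected membrane pattern.

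I also note that the antibody detects endogenous β-catenin, which probably supplies some of the membrane staining. That limits assigning each pool to the mutant protein, although a stabilised mutant is much the likeliest cause of the nuclear accumulation.

I think she can conclude that S45Y and ∆N90 tumours, each with c-Met, show the same qualitative pattern: β-catenin remains at the membrane and accumulates in the cytoplasm and nuclei of most cells. This is consistent with pathway activation by both mutants, though it doesn't establish equal nuclear amounts or transcriptional activity.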